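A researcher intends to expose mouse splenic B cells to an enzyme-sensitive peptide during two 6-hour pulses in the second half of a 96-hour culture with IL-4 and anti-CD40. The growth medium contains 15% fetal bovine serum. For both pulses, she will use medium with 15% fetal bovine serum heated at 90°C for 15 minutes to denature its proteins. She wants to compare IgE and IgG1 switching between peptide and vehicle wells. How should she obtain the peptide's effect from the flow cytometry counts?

Begin with how the measurement arises. The IgE-positive fraction is the number of live IgE-positive B cells divided by all live B cells counted. It reflects the stimuli, any action of the peptide, and the support provided by the medium.

Part of that support is glucocorticoid activity from fetal bovine serum, which acts directly on these cells to favor IgE switching. Two 6-hour periods without serum therefore lower the fraction, with IgG1 almost unaffected. A comparison with cells left in serum then combines a treatment effect with a medium effect. This is why serum-free pulses in an IgE assay call for 2% B-27, or for 100 ng/mL corticosterone or dexamethasone when protein cannot be added.

Next, ask whether her pulses remove that support. They contain 15% serum, and serum heated at 90°C for 15 minutes still supports IgE switching. There is consequently no withdrawal loss to correct, and the ordinary vehicle comparison follows.

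1. Stimulate the cells for 48 hours in growth medium with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, then halve both concentrations.
2. Divide each mouse's cells between peptide and vehicle wells.
3. Give both sets the two pulses in heated-serum medium, keeping the stimuli present.
4. After each pulse, wash all wells alike and return them to growth medium with the stimuli.
5. At 96 hours, determine the IgE-positive and IgG1-positive percentages among live B cells.
6. For each class and each mouse, subtract the vehicle percentage from the peptide percentage, then average those differences across mice.

Because the paired wells share their cells, medium and handling, the difference estimates what the peptide does. She should go ahead with the heated serum as planned and add no supplement.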